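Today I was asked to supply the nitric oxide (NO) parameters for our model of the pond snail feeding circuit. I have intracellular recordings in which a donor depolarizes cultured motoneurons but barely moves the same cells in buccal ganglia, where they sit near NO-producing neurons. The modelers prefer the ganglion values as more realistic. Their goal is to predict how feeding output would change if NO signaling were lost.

I cannot enter zero yet. Local NO may already saturate these cells, in which case losing it would matter even though adding more does nothing. The model would miss precisely that.

I need ganglia incubated for one to two hours in 1 mM L-NAME plus 100 µM 7-nitroindazole to suppress synthesis, alongside time-matched vehicle controls. Then I will repeat the dose and compare the voltage changes. If inhibition restores the culture response, I will model NO action as near maximal at rest. Saturation would still be an inference, so I will check that inhibition also makes the baseline more negative.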